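A parasitologist would naturally assume that worms living under a deer's skin can be counted on its hide. Skinning, however, separates two Onchocerca species. Nodules of one come away with the hide, while those of the other mostly stay on the carcass. However carefully hides are searched, the second species seems rare.

Cleaning short DNA strands on magnetic beads distorts a mixture too. At about 40% isopropanol, most strands under 40 nucleotides remain in the discarded liquid, leaving the product rich in longer ones. Each procedure sorts the population that it was meant to collect.

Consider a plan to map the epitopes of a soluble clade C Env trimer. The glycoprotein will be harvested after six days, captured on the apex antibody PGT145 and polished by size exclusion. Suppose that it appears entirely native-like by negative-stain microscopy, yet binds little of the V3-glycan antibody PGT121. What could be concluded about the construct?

The claim concerns everything the cells make, but the evidence concerns only what stuck. The eluate corresponds to the hide or the beads, and the flow-through to the carcass or the liquid. If good PGT121 binders are captured poorly, the construct will be wrongly judged deficient.

Unlike strand length, the relevant difference is hard to foresee. Selection at one epitope can shift binding at distant ones, probably through glycosylation, without changing the trimer's appearance. For one clade C trimer, apex selection reduces V3-glycan and CD4-site binding relative to PGT151 or 2G12 selection. Other genotypes must be measured.

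The conclusion therefore covers only PGT145-selected material. To extend it, purify one harvest on all three columns in parallel, polish identically, and titrate PGT121 Fab at matched trimer capture. Compare Fabs bound per trimer, since dissociation can stay very slow while binding levels differ.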